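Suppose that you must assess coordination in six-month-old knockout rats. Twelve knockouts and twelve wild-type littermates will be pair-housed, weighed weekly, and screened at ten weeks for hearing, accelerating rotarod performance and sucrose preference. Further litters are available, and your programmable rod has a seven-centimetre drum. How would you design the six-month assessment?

Begin by asking whether the final measurement will be a first encounter. An intervention that is prolonged or repeated often achieves less than it did at the outset. In the marine microbe Schizochytrium, for example, a permanently installed gene-silencing RNA represses its target less as the culture ages, possibly for want of an amplifying enzyme.

Only the pattern carries over, but it directs attention to the ten-week screen. Knockouts that acquire skill there might later keep pace with controls, and the gene would be dismissed as irrelevant to coordination.

Limited evidence in mice suggests that a few sessions, shared by both genotypes, can conceal a deficit throughout a different, demanding rod protocol. In rats this is a suspicion to test. Randomise littermates of each genotype to the early rod sessions or none, test all at fixed speeds at six months, and estimate the interaction between genotype and experience. Masking should appear as a larger deficit in naive rats. If only screened rats are tested, state that a null cannot exclude compensation through practice.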